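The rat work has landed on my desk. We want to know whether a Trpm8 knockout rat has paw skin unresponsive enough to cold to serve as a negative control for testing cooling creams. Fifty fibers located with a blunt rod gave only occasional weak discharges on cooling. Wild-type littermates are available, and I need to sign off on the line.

I can't sign yet. Fifty fibers leave room for an unseen class of about 6% (3/n), possibly mechanosensitive and intensely cold-responsive. In both genotypes, I'll warm the preparation to 33–35°C so warm thresholds aren't obscured, then scan just above the corium with ice, never touching. Brisk responders get isolated, rewarmed and cooled under control. I'll tally at least 100 knockout filaments, negatives included. Ice favors strong cells, so prevalence stays with rod-found fibers tested from that baseline. Whether these rats retain such a class is something I have to check.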